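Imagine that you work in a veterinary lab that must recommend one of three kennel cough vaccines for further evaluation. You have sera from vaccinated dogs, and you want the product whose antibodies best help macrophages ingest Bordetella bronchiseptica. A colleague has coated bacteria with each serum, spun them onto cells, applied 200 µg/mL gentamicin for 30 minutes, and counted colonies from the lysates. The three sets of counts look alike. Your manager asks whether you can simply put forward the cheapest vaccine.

Repeat the measurement with a dose proven to kill all the free bacteria before you rank anything. With only 30 minutes, this species may take about 1 mg/mL, ten times what you would use for a gut organism. That number has not been widely tested, so check it. Put your full, serum-coated inoculum into medium without macrophages, try 0.25, 0.5, 1 and 2 mg/mL for half an hour, wash away the drug, and plate every drop. Take the lowest dose that gives empty plates time after time.

Why be so strict? You may recover just one bacterium in ten thousand from inside the cells. If one in a thousand survives outside, the background can swamp your signal, and a good serum will resemble a poor one. You would then choose on price for the wrong reason.

Also, leave the plates out of the centrifuge. Pressing cytotoxic bacteria against macrophages makes them leak sooner, and gentamicin then kills what they swallowed. Check that lactate dehydrogenase stays at uninfected levels. If the sera still tie, and microscopy agrees, you can believe the tie.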